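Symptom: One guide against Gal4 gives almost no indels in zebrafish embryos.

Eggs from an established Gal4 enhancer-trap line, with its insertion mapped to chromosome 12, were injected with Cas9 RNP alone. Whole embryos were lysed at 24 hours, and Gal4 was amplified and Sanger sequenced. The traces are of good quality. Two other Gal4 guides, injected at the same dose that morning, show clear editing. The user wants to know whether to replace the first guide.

Likely cause: The guide is weak or its preparation is faulty.

What to rule out: Whole-embryo DNA can make an active guide look inactive when the target is supplied on an injected plasmid. Plasmid remaining in the cytoplasm probably goes unedited and swamps the edited nuclear copies. The remedy in that case is to collect nuclei through a sucrose cushion and about double the RNP. Here Gal4 is a mapped chromosomal insertion, and only RNP was injected. There is no cytoplasmic pool of target, so the lysate gives a fair reading and isolating nuclei would not change it.

Action: Keep the usual lysis and dose. Confirm that the spacer and PAM match the sequence in this line, since Gal4 variants differ. Check that the guide RNA is intact, and analyze the trace with TIDE against uninjected siblings. If you doubt the preparation, inject once more with fresh RNP. If editing remains low, drop that guide and use the better of the other two.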